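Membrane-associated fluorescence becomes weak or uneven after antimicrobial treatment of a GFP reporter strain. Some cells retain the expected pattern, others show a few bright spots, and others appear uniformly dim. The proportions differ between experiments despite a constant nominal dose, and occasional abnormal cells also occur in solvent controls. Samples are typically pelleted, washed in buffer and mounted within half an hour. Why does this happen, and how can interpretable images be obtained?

The likeliest cause of the variability is sample preparation, given that controls are affected too. The drug may still produce real spots or dimming.

1. Pelleting, washing and waiting deprive cells of oxygen and energy, which displaces many membrane proteins, while washing also removes drug. Treat in warm, shaking medium, mount directly on pads containing medium and drug, and image within five minutes.
2. The effective dose varies with cell density. Always treat at the same OD600, around 0.3, for a fixed time.
3. Dim cells may be leaky or acidified. Check permeability with propidium iodide, and reduce the dose or time if many stain.

First compare washed and directly mounted samples from one culture, with and without drug. If spots persist only with drug, Nile red will show whether they coincide with altered membrane. Report each pattern's frequency across three experiments.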